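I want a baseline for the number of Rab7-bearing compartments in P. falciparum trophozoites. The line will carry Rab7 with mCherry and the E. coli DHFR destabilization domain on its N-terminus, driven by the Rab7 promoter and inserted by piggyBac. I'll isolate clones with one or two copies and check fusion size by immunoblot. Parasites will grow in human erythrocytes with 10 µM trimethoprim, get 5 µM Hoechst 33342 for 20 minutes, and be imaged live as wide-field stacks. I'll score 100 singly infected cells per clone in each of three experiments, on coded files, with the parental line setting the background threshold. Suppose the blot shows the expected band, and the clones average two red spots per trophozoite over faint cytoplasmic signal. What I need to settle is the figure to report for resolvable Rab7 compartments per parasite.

Let's ask what else could make a red spot. The tag might aggregate, since the destabilization domain is designed to fold poorly without its ligand. Here, though, 10 µM trimethoprim is present throughout growth and should keep it folded, while unfolded molecules tend to be degraded. We also have monomeric mCherry, the native promoter and only one or two copies, so there is little pressure to aggregate. The N-terminal tag leaves Rab7's C-terminal prenylation site free, and the expected band argues against much liberated mCherry collecting somewhere. To halve our answer, we would need about one false spot in every parasite, which is unlikely under these conditions. A few spots over faint cytoplasm is what we expect from a Rab cycling between membranes and cytosol.

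Could extra Rab7 enlarge or merge the compartments? Strong overexpression can do that, but we are probably adding only around one or two times the native amount. Agreement between the one-copy and two-copy clones would make even that concern remote.

Finally, background around the haemozoin could be scored as a spot. The parental line contains the same pigment and gets the same Hoechst treatment, so our threshold already accounts for it.

We should report about two resolvable Rab7-positive compartments per trophozoite, with the measured spread, described as mCherry-Rab7 puncta seen by live wide-field imaging. Structures closer than roughly 0.3 µm laterally will count as one, which the word resolvable already covers.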